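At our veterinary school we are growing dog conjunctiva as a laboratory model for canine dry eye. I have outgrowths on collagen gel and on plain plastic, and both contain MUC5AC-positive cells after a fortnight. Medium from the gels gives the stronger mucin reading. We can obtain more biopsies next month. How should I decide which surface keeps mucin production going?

The usual choice is whichever surface finishes with more staining and mucin, but both can persist after synthesis ends, and extra cells alone can raise concentration.

Freeze some epithelium from each new biopsy as your benchmark. At one and two weeks, compare each surface with it for normalized MUC5AC transcript and full-size protein, meaning about 500 kDa or larger. Measure stored mucin and timed secretion too, dividing by cell protein. Choose a surface only if it sustains all four, accepting that neither may. Canine thresholds are unestablished, so judge declines against replicate wells.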